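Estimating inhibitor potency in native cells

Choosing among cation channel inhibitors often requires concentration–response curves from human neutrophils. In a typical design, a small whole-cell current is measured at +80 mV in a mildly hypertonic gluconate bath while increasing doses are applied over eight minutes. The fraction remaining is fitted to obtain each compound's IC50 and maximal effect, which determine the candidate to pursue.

These fits require an uncontaminated current. Dialysis progressively opens neutrophil anion channels without swelling, and gluconate flows through them. Later doses therefore sit on a larger background, making a complete inhibitor look weak or partial.

Collect the curves in amphotericin perforated patch, or include 100 µM NPPB in the baseline and every dose after verifying that it leaves the target current intact. Before ranking compounds, test full-length vehicle recordings by restoring bath chloride, controlling free divalents and junction potentials. Added outward current signals residual anion conductance that could bias the fit.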